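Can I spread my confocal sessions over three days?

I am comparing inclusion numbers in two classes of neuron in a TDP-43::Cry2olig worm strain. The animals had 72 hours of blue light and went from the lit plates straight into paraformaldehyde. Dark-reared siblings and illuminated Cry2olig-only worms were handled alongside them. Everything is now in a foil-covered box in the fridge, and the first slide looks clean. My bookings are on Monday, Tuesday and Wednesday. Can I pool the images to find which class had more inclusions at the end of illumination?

Yes, you can pool them and do an ordinary comparison of counts.

A delay matters when the worms spend it alive in darkness. In living neurons, these inclusions can appear immobile by photobleaching at six hours and then dissolve at around twelve, with fluorescence eventually becoming mainly nuclear. Findings vary among labs, so anyone holding live animals should check that lifetime in their own strain.

Your animals went directly into paraformaldehyde. Fixation crosslinks the proteins in place and stops transport, degradation and synthesis, so Wednesday's slides represent the same biological moment as Monday's. You do not need a dark recovery series or a new illumination schedule.

1. Keep the washed samples cold and covered, and mount them all in the same way.
2. Code the slides and include every treatment in every session, so that differences in microscope performance do not line up with treatment.
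3. Use the same objective, laser power, gain and z-spacing throughout, choosing settings that avoid saturating the inclusions.
4. Set your size and intensity criteria before scoring. Count along a fixed stretch of neurite, such as the first 20 micrometers from the cell body, in both neuron classes.
5. Average the counts for each class within each worm, then take the difference between the classes. This keeps several neurons from one animal from being treated as independent replicates.
6. Compare that difference between illuminated and dark-reared animals to isolate the effect of light, and report it with a confidence interval. Account for plate or induction batch if you have several.
7. Score the Cry2olig-only animals identically to see whether the tag alone gives a similar pattern.

In your methods, state that the animals were fixed as illumination ended, and describe the result as inclusion number at that moment. That is exactly the quantity you set out to compare.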